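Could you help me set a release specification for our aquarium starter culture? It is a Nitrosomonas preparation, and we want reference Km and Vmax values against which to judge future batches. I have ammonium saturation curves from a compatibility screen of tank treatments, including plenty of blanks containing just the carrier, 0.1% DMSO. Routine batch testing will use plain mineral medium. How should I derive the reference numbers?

Most people would average those blanks, but that could let weak batches pass. Even with growth unaffected, 0.1% DMSO can cut an ammonia-oxidizing bacterium's apparent Km and Vmax by around 10% to a third, seemingly more in Nitrosospira multiformis than in Nitrosomonas europaea.

Base your specification on fresh curves in plain medium. The evidence is mixed, so check your product by assaying about four independent batches to saturation, each with and without carrier. Admit the old blanks only if the paired ratios for both parameters have 95% intervals inside your acceptable error.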